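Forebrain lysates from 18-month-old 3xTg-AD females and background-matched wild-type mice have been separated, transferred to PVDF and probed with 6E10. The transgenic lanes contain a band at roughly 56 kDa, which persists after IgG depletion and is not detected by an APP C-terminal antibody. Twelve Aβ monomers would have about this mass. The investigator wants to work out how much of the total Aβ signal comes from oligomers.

Counting this band now could inflate the oligomer estimate by its whole intensity. Its absence from wild-type implies dependence on some genetic difference, and these mice express human tau as well as APP. Tau-only brain can give a similar 6E10 band, possibly by cross-reaction, though evidence is limited. Such a signal would pass both existing checks. Separating the explanations therefore requires matched lysate from a tau transgenic without human APP, containing at least as much human tau. Run it alongside, and if the band appears, exclude it from Aβ totals pending identification.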